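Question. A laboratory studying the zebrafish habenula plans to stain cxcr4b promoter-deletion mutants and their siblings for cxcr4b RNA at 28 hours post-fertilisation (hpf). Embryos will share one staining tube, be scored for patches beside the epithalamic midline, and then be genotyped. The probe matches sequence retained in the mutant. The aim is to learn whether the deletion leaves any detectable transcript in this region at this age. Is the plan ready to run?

Model answer. Uneven staining could mimic lost expression, but mutants and siblings share a tube and so receive identical treatment.

More interesting is the reliance on one marker where several cell types meet. When neighbours share a marker, one can be credited with another's signal. That happens here if the patches are called habenulae: at 28 hpf they are mainly pineal projection neurons, and can persist when habenular progenitors never form. A claim about those progenitors requires cxcr4b scored apart from the pineal at about 36 hpf, with brn3a confirmation at 48 hpf.

However, the error needs a conclusion about cell identity, and this experiment draws none. Transcript in a pineal neuron demonstrates residual expression just as well as transcript in any other cell. The laboratory should proceed at 28 hpf and report whether epithalamic cxcr4b is detectable.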